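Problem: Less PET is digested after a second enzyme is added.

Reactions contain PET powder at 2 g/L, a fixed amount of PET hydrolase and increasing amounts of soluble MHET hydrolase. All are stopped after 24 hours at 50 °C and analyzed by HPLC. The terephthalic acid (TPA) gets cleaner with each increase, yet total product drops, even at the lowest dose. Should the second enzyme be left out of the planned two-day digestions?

Extend the experiment before deciding. Even a little free MHET hydrolase can slow depolymerization immediately, whereas removing inhibitory MHET pays only once it would have accumulated. An intermediate dose may therefore win around 48 hours.

Test 0, 1/6, 1/3, 1/2 and 1 mole per mole of PET hydrolase at 12, 24, 36 and 48 hours. Calculate conversion as 192.2 g/mol × moles of (TPA + MHET + BHET) / initial PET mass. Divide by the same-hour zero-dose conversion, and choose the highest ratio at harvest. Results vary between laboratories, so confirm with a fresh series.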